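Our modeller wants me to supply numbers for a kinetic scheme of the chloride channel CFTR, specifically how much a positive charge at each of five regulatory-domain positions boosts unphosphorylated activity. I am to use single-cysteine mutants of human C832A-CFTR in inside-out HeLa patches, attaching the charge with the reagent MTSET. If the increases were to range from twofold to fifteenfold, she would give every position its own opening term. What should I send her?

Raw increases could put terms in her scheme that belong to none of these positions. In HeLa patches like mine, MTSET raises C832A-CFTR current two- to threefold without any introduced cysteine, and before phosphorylation that rise outlasts washing. Not every lab gets the same result, so I need my own parent measurement, with vehicle alongside, before I send anything.

Parent and mutants will then get one protocol. I will record for over three minutes in 1 mM ATP, apply 50 µM MTSET until the current levels off, wash with ATP still present, and finish with 75 nM protein kinase A. After subtracting leak, which matters greatly for such small starting currents, I will express the post-MTSET current as a multiple of the ATP-only current and as a fraction of the final current.

If my parent triples, a mutant that doubles offers no evidence that charge at its position promotes opening, whereas a fifteenfold rise stands well clear. I will send both measures with the parent's values and scatter, and ask her to fit site terms only where a mutant clearly departs from them.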